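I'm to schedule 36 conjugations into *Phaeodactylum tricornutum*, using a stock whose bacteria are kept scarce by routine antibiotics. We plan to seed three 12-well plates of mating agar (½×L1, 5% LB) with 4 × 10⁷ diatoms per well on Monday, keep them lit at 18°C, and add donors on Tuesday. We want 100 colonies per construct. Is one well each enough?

Bacterial overgrowth is the obvious worry, but our load is low.

I am, however, budgeting from a standard yield, and living cells bring their past feeding into any procedure. That would upset my estimate if ours were raised differently from those the figure describes. With this diatom, growth on plain ½×L1 gives about half the harvest obtained with 5% LB, and half the exconjugants per cell.

But our cells will do their pre-growth in the mating wells, so they already get LB. The usual 150–250 colonies per well is the right expectation, and one well each will do. On Tuesday I'll add 50 µL of hundredfold-concentrated donor, dry the wells, and incubate for 90 minutes at 30°C in darkness. After two days of recovery, selection starts on Thursday.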